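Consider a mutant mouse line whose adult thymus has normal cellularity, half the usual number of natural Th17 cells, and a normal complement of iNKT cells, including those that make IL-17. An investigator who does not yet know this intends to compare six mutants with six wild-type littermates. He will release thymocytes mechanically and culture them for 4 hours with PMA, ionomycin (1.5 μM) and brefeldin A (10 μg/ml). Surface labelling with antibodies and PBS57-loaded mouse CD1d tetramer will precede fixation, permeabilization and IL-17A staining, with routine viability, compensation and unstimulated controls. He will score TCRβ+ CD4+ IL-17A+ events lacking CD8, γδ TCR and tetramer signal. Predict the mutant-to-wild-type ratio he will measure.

The straightforward prediction is a ratio of about 0.5. PMA and ionomycin reveal cells already able to make IL-17A, brefeldin A retains the cytokine, and the gates select natural Th17 cells. Because thymic cellularity is normal, their frequency and absolute number should both be halved.

The possible complication is that IL-17-producing iNKT cells are also TCRβ+, and stimulation can lower surface TCR and weaken tetramer staining. Any that escaped exclusion would add equally to both genotypes and pull the ratio towards 1. If this contamination were a fraction c of the true wild-type count, he would measure (0.5 + c)/(1 + c). Reaching even 0.6 would require contaminants equal to a quarter of the wild-type natural Th17 population.

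That is unlikely with these gates. PBS57-loaded tetramer stains iNKT cells brightly and generally still resolves them after four hours of stimulation. Cells losing enough TCR to escape it would also tend to leave the TCRβ+ gate, and most IL-17-producing iNKT cells lack CD4. As a rough illustration, if the two IL-17-producing populations were equally abundant, a fifth of the iNKT subset expressed CD4 and a tenth of those escaped the tetramer, c would be 0.02 and the ratio 0.51. That shift is far smaller than the variation between mice.

He should therefore measure a mutant-to-wild-type ratio of about 0.5, correctly reflecting the halving of natural Th17 cells.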